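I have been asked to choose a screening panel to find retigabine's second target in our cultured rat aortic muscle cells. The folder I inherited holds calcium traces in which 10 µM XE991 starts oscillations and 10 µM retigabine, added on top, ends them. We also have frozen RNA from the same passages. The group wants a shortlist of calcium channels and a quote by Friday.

Before ordering anything, I need to know whether these traces require a second target. They would if XE991 had silenced Kv7. But 10 µM leaves around half the current through Kv7.5-containing channels, and retigabine can push that remainder past baseline. Kv7.4 is mostly blocked and barely recovers. Oscillations don't tell me which case I have, since partial block can start them.

I'll run qPCR on the frozen RNA and back it with staining. The deciding experiment is voltage clamp in vehicle (Iv), XE991 (Ix) and both drugs (Ir), with Kv7.4 as a comparison. If plenty of current survives and (Ir − Ix)/(Iv − Ix) approaches or exceeds one, Kv7 could explain the traces. The cells should then repolarize as calcium settles, and deeper block should weaken the rescue.

Findings differ between labs, so I must check our own cultures, and even full rescue won't exclude an additional target. I'll request the quote but hold the order until we know whether retigabine still works under verified, near-complete block.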